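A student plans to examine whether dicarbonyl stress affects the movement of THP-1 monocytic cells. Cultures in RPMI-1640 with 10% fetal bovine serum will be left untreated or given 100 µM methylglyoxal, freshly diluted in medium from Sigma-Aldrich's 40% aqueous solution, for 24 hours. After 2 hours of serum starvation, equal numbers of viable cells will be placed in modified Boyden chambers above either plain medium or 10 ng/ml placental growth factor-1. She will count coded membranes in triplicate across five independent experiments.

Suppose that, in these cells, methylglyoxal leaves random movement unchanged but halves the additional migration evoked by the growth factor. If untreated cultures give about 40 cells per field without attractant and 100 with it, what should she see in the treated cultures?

I first need to separate the two components of migration. Untreated cultures give 40 cells per field through random movement, and the growth factor adds 60. Only those 60 are halved, leaving 30 on top of an unchanged baseline.

Could toxicity pull the counts lower? Methylglyoxal is reactive, and commercial solutions can contain formaldehyde and other impurities. However, 100 µM in medium with serum is a moderate exposure, and she loads equal numbers of viable cells. Injury severe enough to impair movement generally would also lower the baseline, which is unchanged by supposition. Impurities could matter when attributing the effect to methylglyoxal itself, but they don't alter this prediction.

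I also wonder whether membrane counts represent migration fairly, since THP-1 cells grow in suspension and some may drop into the lower well. To distort the comparison, treatment would have to change the fraction retained substantially. Nothing here suggests that, and a general change in adhesion should also show up without attractant. Counts of 40 to 100 are comfortably readable, so crowding is unlikely to compress the difference.

I would expect about 40 cells per field without attractant and about 70 with placental growth factor-1 in the treated cultures. Stimulation falls from 2.5-fold to 1.75-fold, and the total stimulated count falls by 30%, although the growth factor's own contribution has been halved.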